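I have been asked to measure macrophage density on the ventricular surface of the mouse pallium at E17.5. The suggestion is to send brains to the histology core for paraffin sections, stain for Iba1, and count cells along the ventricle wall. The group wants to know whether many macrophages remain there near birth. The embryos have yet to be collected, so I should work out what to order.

A nearly empty wall would be hard for me to interpret. At E13.5, slide-mounted cryosections miss many pallial surface macrophages and misplace others, and staining bare tissue free-floating leaves some regions almost empty. I cannot assume paraffin does the same, but I need to check before calling a low count biological.

My first choice is the method that stays close to life at E13.5. I will fix whole embryos overnight at 4°C in 4% paraformaldehyde, set hemispheres in 1% agarose, and cut 500 µm slices on the vibratome. Leaving that agarose on, I will lay each slice on a coverslip with 1 mm corner pillars, gently add fresh 1% agarose, and cover it. Once it gels, I will remove the glass, stain, and image by confocal.

Neither E17.5 nor Iba1 counting has been validated this way. I will include reporter embryos for counts before and after staining, inspect labelling at depth, and seek live images of an uninjected hemisphere. I am booking the vibratome first and sending only littermates for a paraffin comparison.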